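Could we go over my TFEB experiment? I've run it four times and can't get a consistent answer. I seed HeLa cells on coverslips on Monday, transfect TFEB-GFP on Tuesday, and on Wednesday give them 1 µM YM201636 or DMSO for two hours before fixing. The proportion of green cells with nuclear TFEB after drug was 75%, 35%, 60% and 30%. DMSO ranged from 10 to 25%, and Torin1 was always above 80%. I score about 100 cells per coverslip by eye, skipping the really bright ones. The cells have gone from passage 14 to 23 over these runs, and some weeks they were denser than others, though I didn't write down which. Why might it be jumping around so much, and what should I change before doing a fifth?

My best bets are varying density and uneven drug delivery after transfection. Density and transfection both affect lysosomes and mTORC1 signalling, and Torin1 is strong enough to hide that variation. YM201636 can also precipitate with leftover transfection reagent, so the dissolved dose may vary between runs, though how much is lost is uncertain. Passage is less likely, though repeatedly thawed YM201636 could contribute.

For run five, seed counted cells to reach 50 to 60% confluence at treatment. Change the medium four to six hours after transfection. Before dosing, wash all coverslips at least three times with warm complete medium, and use fresh drug. Score blind, measuring nuclear to cytoplasmic intensity within a fixed brightness range.

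Include a double-density set and untransfected coverslips, and check for vacuoles and precipitate before fixing. Weak translocation only in dense cultures implicates density, while vacuoles only on untransfected coverslips implicate transfection, in which case wash more or stain endogenous TFEB instead. If nothing vacuolates, switch to 100 nM apilimod.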